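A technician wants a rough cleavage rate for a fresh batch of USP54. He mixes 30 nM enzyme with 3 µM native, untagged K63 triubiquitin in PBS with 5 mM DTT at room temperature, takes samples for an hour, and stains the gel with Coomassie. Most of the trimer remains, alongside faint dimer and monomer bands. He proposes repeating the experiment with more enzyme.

The rate at which a band disappears reflects everything in the reaction tube, including any label attached to the substrate.

**Question 1. Is there a reason to replace his substrate before adding enzyme?**

No, there is not. That precaution applies when chains carry FlAsH, which impairs USP54. With those chains, adding enzyme covers up an artificially low rate, and the remedy is to rebuild them with TAMRA–maleimide on a single proximal cysteine and check them against unlabeled material. His chains, however, are native and untagged, and Coomassie touches the proteins only after electrophoresis. No dye is present during cleavage. He is already using the right substrate for setting enzyme concentration, so he should go ahead.

**Question 2. How should he carry out the repeat?**

His 30 nM is a tenth of the usual starting concentration, so limited cleavage is unsurprising. He should raise USP54 to 300 nM and keep the substrate, buffer and temperature as they were. After saving a zero-time sample, he should withdraw equal aliquots at about 1, 3, 10, 20, 40 and 60 minutes, stopping each in SDS sample buffer. He then separates them on a 4–12% Bis-Tris gel, stains it, and images it without saturating the bands. If the trimer vanishes too soon or barely changes, he can adjust the sampling times or the enzyme again.

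**Question 3. How does he obtain the rate, and what can he conclude?**

He subtracts background from each trimer band, divides by the zero-time intensity, and fits those fractions to exp(−k_obs·t). He reports k_obs as an apparent rate, together with the concentrations and conditions. A buildup of dimer is expected, since USP54 cuts it more slowly than trimer. The gel cannot reveal which bond broke first, because either cut gives products of the same sizes. He wanted only a rough rate, however, and this experiment provides it.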